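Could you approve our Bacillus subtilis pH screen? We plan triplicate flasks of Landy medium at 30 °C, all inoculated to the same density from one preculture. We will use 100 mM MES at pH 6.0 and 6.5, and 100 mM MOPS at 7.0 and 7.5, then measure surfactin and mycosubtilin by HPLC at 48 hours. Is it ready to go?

Most people would ask about inoculum variation, but your shared preculture deals with that.

My concern is that half the flasks get a large amount of one helper chemical, and half get another. Side effects that are trivial in a trace can dominate in bulk. Chemists meet this with pyridine, a solvent so abundant that it attacks certain reactive sugars which it was meant to dissolve, at the product's expense.

Your bulk ingredient is the buffer. Any harm from MES would fall entirely on the acidic cultures, and you would wrongly blame low pH.

And 100 mM MES can indeed suppress both lipopeptides, with mycosubtilin about sixfold lower than in MOPS at the same starting pH. This is known for just one strain, and it is unclear whether MES or an impurity is responsible.

Make two changes before starting. Use 100 mM MOPS alone, at 20.9 g/L free acid, and live with a little more drift. It buffers weakly at 6.0, so use a controlled reactor if that value must hold. Then follow pH, biomass and both products every 12 hours for 72 hours or more, since one early harvest can miss both surfactin's late rise and mycosubtilin's peak.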